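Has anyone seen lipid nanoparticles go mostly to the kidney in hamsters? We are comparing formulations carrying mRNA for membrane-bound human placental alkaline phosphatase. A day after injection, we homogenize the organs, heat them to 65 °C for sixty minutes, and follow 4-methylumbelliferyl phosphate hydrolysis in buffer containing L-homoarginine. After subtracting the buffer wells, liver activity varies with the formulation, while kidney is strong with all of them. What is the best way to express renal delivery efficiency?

Find out what a hamster kidney reads without any reporter before you calculate an efficiency. Your calculation assumes that heat and L-homoarginine eliminate all host phosphatase activity. In mouse kidney, a large endogenous signal can survive both, and buffer wells cannot reveal it because they contain no tissue.

The evidence for this is thin and comes from male C57BL/6 mice, with the enzyme unidentified. Hamsters may differ, so you need to establish their baseline. Still, a kidney signal that stays strong whatever the formulation is what background would look like.

Inject several matched hamsters with vehicle, and take all their organs through the same processing as the treated ones. At collection, set aside part of each organ for fixation.

Run placental phosphatase standards, use them to turn reaction slopes into enzyme amounts, and normalize to protein. Then calculate, organ by organ:

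Net activity = mean of treated animals − mean of vehicle animals.

Put a confidence interval on that difference. If the baseline is high and scattered, modest delivery may be undetectable by this assay.

Next, stain the fixed pieces histochemically, both whole and sectioned, including vehicle tissue and something known to express the reporter. Staining suits your experiment better than measuring reporter mRNA, since you injected that RNA and finding it would not prove translation.

Claim functional renal delivery only if treated kidneys exceed vehicle kidneys and the staining agrees. If both groups read high and neither stains, call the activity background and leave kidney out of your targeting comparison, with an explanation. Until you have the controls, describe it as unresolved.

Your liver signals remain usable if vehicle livers read low. Keep any conclusion tied to the formulations, route and dose you used.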